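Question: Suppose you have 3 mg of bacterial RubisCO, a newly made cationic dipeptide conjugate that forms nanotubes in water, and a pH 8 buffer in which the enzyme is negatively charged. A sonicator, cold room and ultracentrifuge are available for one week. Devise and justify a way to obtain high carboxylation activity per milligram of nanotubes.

Model answer: A self-assembling support exists as both free units and finished structures, and the method determines which the cargo encounters. Tolerance of one does not imply tolerance of the other.

RubisCO is inhibited by monomers of these conjugates, but binds their nanotubes with little loss of function. Growing tubes around it would give roughly a tenth of the attainable active loading and waste scarce protein.

The tubes should therefore be made first, freed of monomer, and loaded afterwards. Briefly sonicate 10–20 mM peptide and leave it for three days at room temperature. Centrifuge at about 400,000 g for one hour at 4 °C, discarding the supernatant. Resuspend in fresh buffer at about 0.8 mg/mL and titrate RubisCO up to 1 mg/mL. After 16–20 hours at 4 °C, pellet, resuspend and assay against matched free enzyme.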